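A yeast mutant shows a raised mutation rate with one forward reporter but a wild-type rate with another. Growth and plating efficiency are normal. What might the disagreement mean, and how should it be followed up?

The likeliest meaning is that the mutator effect is real but depends on mutation type or reporter location. Reporters detect different events. CAN1, about 33 kb from the left end of chromosome V, can be lost by terminal deletion, whereas native URA3 cannot. Location also affects exposure to single-stranded DNA from telomere resection, heavy transcription or replication problems. Normal growth doesn't exclude a telomere capping defect, because a minority of cells with long resected ends can supply most of the mutations.

First, repeat both fluctuation assays together, using 12 to 24 cultures and two independent isolates, and compare confidence intervals on the fold changes. Restreak resistant colonies, since altered drug tolerance can distort counts despite normal growth.

If the difference holds, swap the reporters' positions, or put one reporter at both sites in separate strains, deleting its native copy. An increase that follows the site indicates a regional effect, while one that follows the gene points to mutation spectrum or selection. If you suspect capping, include a site at least 100 kb from either telomere, since resection can run tens of kilobases inward.

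Meanwhile, amplify and sequence the responsive reporter from 30 to 50 resistant colonies per strain, each from a separate culture. Failed amplification with a working control suggests deletion, indels in repeats suggest slippage or defective mismatch repair, and clustered substitutions suggest damaged single-stranded DNA. Deleting REV3 tests whether translesion synthesis is responsible. Until then, report the two rates separately, since neither necessarily represents the genome.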